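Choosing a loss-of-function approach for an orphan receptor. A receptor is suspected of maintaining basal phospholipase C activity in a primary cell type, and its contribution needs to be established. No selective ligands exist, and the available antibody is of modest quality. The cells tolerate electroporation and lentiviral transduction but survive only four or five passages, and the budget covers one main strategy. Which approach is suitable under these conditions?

Use CRISPR knockout by electroporating Cas9 ribonucleoprotein, and assay the edited pool. It needs no cloning or selection, fits within two or three passages, and can be verified without the antibody. Near-complete loss matters because a little of a highly active receptor may sustain much of the basal signal, so even a 90% knockdown could have only a modest effect.

- Edit at the earliest passage with two or three guides clustered in an early coding region, starting around 40 pmol Cas9 and 100 pmol total guide per 20 µl reaction.
- Run a second, independent guide set and a safe-harbor cutting control, ideally in three donors.
- Sequence the locus after three days, aiming for at least 80% disruptive alleles, and again at assay. Transcript levels can mislead because edited mRNA may persist.
- After seven to ten days, measure IP1 accumulation over an hour in lithium, normalized to cell number. A Gq/11 inhibitor such as YM-254890 (1 µM) shows how much basal activity depends on that pathway.
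- Confirm specificity by restoring a guide-resistant receptor at modest expression.

Try the inhibitor on unedited cells first, since it cheaply shows whether there is a measurable window. A fall after knockout establishes the receptor's contribution, although it cannot distinguish constitutive activity from an endogenous ligand.

Lentiviral CRISPRi is the fallback if the cells tolerate DNA breaks poorly. If they stop growing too soon for either, use two or three independent siRNAs. Both fallbacks leave some receptor, so a weak or negative result will be inconclusive even if the band disappears.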